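An assay that depends on one feature reports nothing when its target turns up without that feature. Two things in my reading illustrate this.

Plant cells fed a phenolic compound can quickly attach sugars to it and store the products. A measurement of the original molecule misses this whole reserve. The accounting can go so far wrong that a transporter carrying material out seems to be bringing it in.

Mycoplasma in cultures of gut worms are missed for a comparable reason. Endotoxin testing detects bacteria through their lipopolysaccharide, and mycoplasma make none. They can then be harvested along with the worms' vesicles and counted as vesicles themselves.

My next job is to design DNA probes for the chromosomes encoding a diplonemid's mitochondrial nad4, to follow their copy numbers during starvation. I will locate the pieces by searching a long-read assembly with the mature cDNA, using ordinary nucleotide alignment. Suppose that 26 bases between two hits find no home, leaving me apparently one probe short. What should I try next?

Here too I would be seeking a processed product with a tool that recognises only the starting form. The aligner corresponds to the phenolic assay, and sequence identity to the lipopolysaccharide. The processing, in diplonemids, is dense A-to-I and C-to-U editing, often at module ends. My supposed mini-module could sit on a chromosome for which I already have a probe.

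Shorter search words may still miss it. But unlike mycoplasma, it needs no separate laboratory test to come into view, since I can loosen the comparison itself. I'll extract 40 genomic bases beyond each neighbouring hit, in transcript orientation, convert G to A and T to C in flanks and cDNA alike, and extend without gaps. With the real letters restored, differences must run from genomic A to G or C to T. If the 26 bases fit, I'll lengthen the existing modules and order no extra probe. If they don't, I'll search all contigs and raw DNA reads in that reduced alphabet.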